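**Labelling actin for migration experiments**

A tagged fragment of the yeast prion protein Sup35 is meant to let researchers follow the protein's aggregates. Yet adding it can erase the size difference between normal and mutant aggregates, even at natural expression levels. It possibly attracts extra helper proteins that break aggregates apart.

An antibody added to living blood vessel cells is meant to mark where they secrete a clotting protein. It also traps that cargo. Combined with an actin-disrupting drug, it makes secretory granules fuse together far more often, probably by stalling membrane recovery, and the drug gets the blame. Both labels take part in the events they report.

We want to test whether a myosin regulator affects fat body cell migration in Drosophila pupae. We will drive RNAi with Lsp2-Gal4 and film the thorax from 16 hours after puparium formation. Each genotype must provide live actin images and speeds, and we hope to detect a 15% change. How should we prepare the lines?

Live images will require a marker on the working structure, where it can change function in both groups, and not necessarily equally. The actin reporter corresponds to the fragment or antibody, and the RNAi to the mutation or drug. A poor choice could lower the baseline and hide or exaggerate the knockdown. The antibody can be applied after fixation instead, but movies need a live label.

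The best choice is a fact about these cells. Utrophin-GFP slows them and produces thick bundles and an unusually stable meshwork. GMA-GFP alters speed without those signs, so neither its images nor its previous use here clears it. LifeAct-GFP causes no significant speed change.

1. Build the lines with LifeAct-GFP.
2. Track nuclear mCherry with and without it, in about 20 pupae each, for three hours at 90-second intervals.
3. Calculate reporter speed divided by control speed, minus one, with a confidence interval across pupae.
4. Require bias well below 15% and normal actin waves on confocal imaging.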